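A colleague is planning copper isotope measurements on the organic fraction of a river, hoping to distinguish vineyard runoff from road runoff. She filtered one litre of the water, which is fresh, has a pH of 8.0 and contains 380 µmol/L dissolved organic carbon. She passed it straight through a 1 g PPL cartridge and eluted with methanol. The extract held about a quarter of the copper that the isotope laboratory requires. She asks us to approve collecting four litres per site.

Her scaling assumes that recovery is fixed, but she should change the loading pH before settling the volume. At pH 8, most organic ligands are charged and leave the cartridge with their copper. At pH 2, they are protonated, and about four times as much carbon stays behind. Acid dissociates some complexes, roughly halving copper per carbon, so she can expect 4 × 0.5, or twice the copper. About two litres, plus a margin, may therefore suffice.

She should bring the filtrate to a measured pH of 2 with trace-metal-grade HCl, condition the cartridge with methanol and then 0.01 M HCl, and load slowly. Two litres contain 0.76 mmol carbon, within the limit of about 1 mmol per gram, whereas four would exceed it. She should rinse with two cartridge volumes of 0.01 M HCl, dry under nitrogen and elute with at least 5 mL methanol.

The doubling is approximate, so replicate, blank-corrected extractions at both pH values should decide the final volume. She should compare their isotope ratios too, because acid may redistribute copper.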